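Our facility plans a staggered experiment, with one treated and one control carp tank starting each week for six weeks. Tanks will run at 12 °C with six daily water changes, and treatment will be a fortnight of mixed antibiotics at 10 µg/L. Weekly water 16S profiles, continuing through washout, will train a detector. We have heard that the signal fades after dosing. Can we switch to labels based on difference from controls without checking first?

No. The fading is real, but better detection from relabelling is only a prospect.

Each profile reflects the day's background, the tank's peculiarities and any current treatment effect. Two same-day controls differ through tank variation and measurement noise. A treated tank and a control differ through those plus treatment. So, at equal read depth, calculate:

Excess divergence = mean treated-to-control Bray–Curtis distance − mean control-to-control distance.

Take controls from the same calendar day, then group results by exposure stage. Your staggered start will need extra controls to provide at least four on every date.

The dosing record stays positive while this excess shrinks. Treatment explains about 40% of variation at the end of exposure and roughly a third of that a week later, when water is hard to tell from controls. Individual taxa can remain depleted, so inspect them too.

Set divergence rules on training tanks, then compare both labelling schemes on held-out tanks at equal end-of-exposure sensitivity. Switch if the new labels give fewer false alarms in untreated water.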